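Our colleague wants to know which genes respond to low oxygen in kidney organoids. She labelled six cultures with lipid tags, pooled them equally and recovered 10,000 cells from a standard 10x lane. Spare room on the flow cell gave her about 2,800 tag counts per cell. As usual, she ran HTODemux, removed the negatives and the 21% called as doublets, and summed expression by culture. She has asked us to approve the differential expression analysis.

Nearly 3,000 tag counts per cell went into HTODemux, and three times the expected doublets came out. At 0.8% per 1,000 cells, her lane should contain 8% doublets. Five sixths of those join different cultures, so tags should reveal about 6.7%.

Beyond an optimal depth, HTODemux increasingly labels single cells as doublets, so she has probably discarded good cells. GMM-Demux shares this weakness and would be a poor second opinion.

Before testing genes, she should reassign the cells with deMULTIplex2 or CellBouncer's demux_tags. Because evidence for the depth effect is limited, she should also subsample tag reads to several levels from 0.1% to 50%, three times each, and run both the old and new callers on identical barcodes. Doublet calls rising past 6.7% with depth would indicate overcalling.

The replacement needs checking for too few doublets and too many unassigned cells. In particular, hashSolo or relaxed hashedDrops could let mixed droplets into her expression sums, while default hashedDrops could leave good cells out. She can then rebuild the sums and proceed.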